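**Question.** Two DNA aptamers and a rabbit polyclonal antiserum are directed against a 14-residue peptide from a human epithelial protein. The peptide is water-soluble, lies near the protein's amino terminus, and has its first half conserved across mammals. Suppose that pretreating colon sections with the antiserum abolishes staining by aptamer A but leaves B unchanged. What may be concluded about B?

**Model answer.** The experiment infers what a probe binds from whether a separately generated reagent obstructs it. Obstruction depends on position, however, and a mixture of many binders can still be concentrated on one small region if the process that made it was biased.

Immunisation has such a bias. The rabbit may have responded weakly to the conserved half, which resembles its own protein, whereas aptamer selection could favour either half. Each is about long enough to be an epitope. A may therefore overlap the antibodies while B binds alongside them, and declaring B off-target could lose a valid probe.

B's specificity is unresolved, since an uncovered epitope and another molecule both fit the result. To distinguish them, capture the antibodies on protein A beads, incubate with or without 3 µM peptide, wash, and add each aptamer at 1 µM. Measure retained copies by real-time PCR. Separate epitopes predict a high ratio of copies with peptide to copies without for B, and a ratio near one for A.

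In tissue, a 50-fold molar excess of soluble recombinant target should diminish B's staining and leave an unrelated aptamer's intact. If both predictions hold, and B pulls down the endogenous protein, keep B.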